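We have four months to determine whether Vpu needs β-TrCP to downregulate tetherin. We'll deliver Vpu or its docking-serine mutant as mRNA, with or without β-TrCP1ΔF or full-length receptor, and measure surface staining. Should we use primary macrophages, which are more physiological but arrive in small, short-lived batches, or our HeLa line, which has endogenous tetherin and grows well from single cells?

Before choosing cells, ask what your treatments can distinguish. One removes a protein's landing site and the other fills it. When two tests close off the same site, they share a blind spot: neither reveals which of its possible occupants was needed.

With Vpu, an inactive mutant and an inhibitory ΔF could reproduce in every donor and still lead you to name the wrong partner. A harmless full-length receptor adds little, as it needn't occupy the motif to the same extent. You could spend four months establishing only that the motif is required.

Choose HeLa, because you need to eliminate the endogenous ligase, and there you can isolate verified knockouts. In small macrophage batches you would probably rely on partial depletion, and activity that withstands it can't be called ligase-independent.

Disrupt both β-TrCP1 and β-TrCP2, confirm their loss, and make a β-TrCP2 add-back. Give each line wild-type Vpu, mutant or control mRNA, and divide its tetherin signal by its own control value. Published outcomes are inconsistent, so check this yourselves and confine the claim to your line. Conclude that the ligase is needed if knockout leaves wild type no more active than the mutant and add-back restores the difference.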